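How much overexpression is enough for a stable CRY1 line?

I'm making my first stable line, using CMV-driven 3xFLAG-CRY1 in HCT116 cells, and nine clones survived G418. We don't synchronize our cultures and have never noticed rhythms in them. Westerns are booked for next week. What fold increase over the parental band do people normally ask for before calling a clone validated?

Don't ask for any increase, even as a quick prescreen. Added CRY1 suppresses the cell's own CRY1 and the PER proteins that guard it against degradation, so a functional clone may come out below parental despite plenty of transcript. Cells that retain the loop can do this without visible rhythms.

Use FLAG only to establish that full-length protein exists, and accept dim bands. With a CRY1 antibody and equal loading, quantify the two forms and add them up. A weaker endogenous form is a good sign.

The deciding test is DBP qPCR on all FLAG-positive clones versus identically cultured parental cells, plus empty vector if you have it. Compute 2^(−ΔΔCt) using a nonglycolytic reference. A clone passes when DBP consistently drops beyond the spread of your controls. Prefer those where PER1 and PER2 also fall and BMAL1 climbs.

The evidence for below-parental protein is slim, so compare several clones and don't insist on it. If a lane is weak, rule out silencing with total CRY1 mRNA and check that the tag isn't blocking antibody binding.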